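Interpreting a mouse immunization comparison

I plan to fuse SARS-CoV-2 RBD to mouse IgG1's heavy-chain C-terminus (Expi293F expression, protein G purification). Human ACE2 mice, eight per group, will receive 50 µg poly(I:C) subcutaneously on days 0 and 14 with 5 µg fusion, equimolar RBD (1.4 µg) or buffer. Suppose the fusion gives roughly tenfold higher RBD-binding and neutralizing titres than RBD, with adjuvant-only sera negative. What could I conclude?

Let's draw the molecule first: one IgG with two heavy chains, each carrying an RBD. At roughly 205 kDa, 5 µg gives us about 24 pmol of fusion, or 49 pmol of RBD. For free RBD at roughly 28 kDa, 1.4 µg is about 50 pmol. We have therefore matched RBD copies, and small differences in glycosylation or concentration are unlikely to explain a tenfold effect.

Could the IgG mask or misfold the RBD? The domain folds independently and generally tolerates fusion. More decisively, we have neutralizing titres rising along with binding titres. If the important surfaces were substantially hidden or misfolded, we would expect neutralization to lag. An epitope near the junction could be obscured without changing our reading. Antibodies against the carrier are also a poor explanation, since mouse IgG1 is largely self and such antibodies would not neutralize the virus.

Next we ask how much we can attribute to the Fc. Fusion makes the antigen bivalent, larger and probably longer-lived, as well as allowing Fc receptor binding. Any of these could contribute substantially. They are all consequences of the construct, so they leave the comparison intact, but this design cannot separate them.

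We can conclude that, at matched RBD dose with poly(I:C) on this two-dose schedule, the fusion is more immunogenic than free RBD, eliciting roughly tenfold higher binding and neutralizing titres. The negative adjuvant-only sera show that those responses require antigen. The parallel increases suggest more antibody of broadly similar neutralizing quality. To claim Fc receptor targeting, we would need a receptor-binding-deficient fusion and a dimeric RBD control, while protection, breadth and durability would each need their own measurements.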